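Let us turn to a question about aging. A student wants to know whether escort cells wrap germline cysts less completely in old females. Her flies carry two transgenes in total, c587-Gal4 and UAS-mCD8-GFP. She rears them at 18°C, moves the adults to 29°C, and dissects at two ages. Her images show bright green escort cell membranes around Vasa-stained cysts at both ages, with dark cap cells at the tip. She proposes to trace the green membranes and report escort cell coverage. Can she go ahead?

You may remember that c587 calls for care when it drives RNAi. Cap cells can lose the targeted protein despite showing no GFP, probably because faint or earlier Gal4 activity supplies enough hairpin. In that setting, the green territory understates the affected territory.

Now read her genotype again. There is no hairpin. Gal4 is only making a membrane label, and an invisible trace of that label in a cap cell silences nothing and adds nothing to her tracing. So yes, she can go ahead.

She should code the images to hide age and choose cysts at matching stages, anterior to the region where follicle cells take over. In a consistently chosen central section, she traces the cyst perimeter and measures how much of it touches green membrane. Covered length divided by total perimeter gives the coverage. She then averages within each female and compares the ages, treating females as the replicates. She has no protein depletion to map, and the visible membranes are just what she set out to measure.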